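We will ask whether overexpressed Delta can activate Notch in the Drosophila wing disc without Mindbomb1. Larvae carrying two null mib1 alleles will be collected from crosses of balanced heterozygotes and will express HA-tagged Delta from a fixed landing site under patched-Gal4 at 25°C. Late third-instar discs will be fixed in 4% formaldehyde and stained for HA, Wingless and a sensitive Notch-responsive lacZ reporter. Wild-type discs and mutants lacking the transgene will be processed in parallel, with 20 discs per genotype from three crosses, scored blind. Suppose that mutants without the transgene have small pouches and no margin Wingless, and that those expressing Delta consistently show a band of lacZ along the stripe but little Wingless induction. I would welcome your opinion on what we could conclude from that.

Let's put the two mutant genotypes side by side. Without the transgene, we have a small pouch and no margin Wingless, as expected when Notch signalling fails. With Delta, we gain a band of reporter activity that follows the expression stripe.

We should ask whether Mib1 is really gone, since heterozygous mothers can supply it to the egg. But the disc grows from a few dozen cells to many thousands over about five days, so we have roughly a several-hundredfold dilution even in a small disc, on top of protein turnover. Enough would have to survive to support signalling consistently along the stripe. Our mutant controls had the same maternal supply and cannot maintain their margin. Extra Delta might exploit a trace more effectively, but after that much growth and decay this is a remote explanation.

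Could Neuralized substitute? In the wing disc it is largely confined to sensory precursors, so we would expect scattered spots of activity, which would not account for a continuous band.

Then we have the weak Wingless response. Wingless needs stronger Notch activity than a sensitive reporter does, and stable beta-galactosidase accumulates, so the two readouts fit a weak signal.

We can conclude that overexpressed Delta activates Notch in the wing disc without Mib1, but only weakly, mostly below the level needed to induce Wingless. Mib1 is thus needed for full signalling. We have not shown that endogenous Delta levels would suffice, or that this residual activity is independent of all ubiquitination.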